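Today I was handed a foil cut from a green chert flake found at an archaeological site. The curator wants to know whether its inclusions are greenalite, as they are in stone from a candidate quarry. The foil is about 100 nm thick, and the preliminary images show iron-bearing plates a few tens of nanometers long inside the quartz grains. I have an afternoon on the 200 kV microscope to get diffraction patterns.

I should turn the quartz around each plate amorphous with the beam before taking the pattern I mean to index. My instinct with an artifact is to minimize exposure, but that would preserve the lattice that swamps the signal. Crossing out quartz spots would still leave those from electrons diffracted by both crystals. Since quartz loses its order faster than greenalite, irradiation removes both sets.

The change is permanent, so I will photograph the textures and calibrate first. I have no established dose to follow, which means trying one dispensable plate. If it fades along with its host, I will switch to low-dose nanobeam patterns from any plates reaching both surfaces.

Otherwise, I will take a reference pattern, expose the full selected area at imaging brightness, and tighten the beam slightly if nothing happens. My cue to stop is a 4 Å halo with the plate's spots still sharp and unmoved. I will report greenalite only if several edge-on plates show the superlattice near 23 Å as well as 7.2 Å layering, with X-ray spectra that agree.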